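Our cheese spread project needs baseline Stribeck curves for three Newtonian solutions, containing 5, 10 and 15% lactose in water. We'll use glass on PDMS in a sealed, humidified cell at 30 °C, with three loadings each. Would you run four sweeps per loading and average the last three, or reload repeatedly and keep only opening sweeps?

Evaporation could concentrate the sugar, but your sealed, humidified cell guards against it.

Sweeping one portion repeatedly can mislead if the rubbing leaves it permanently different. In the spreads themselves, fat droplets probably coalesce and coat the contact, reducing later friction. Their representative curves should come from first sweeps of fresh aliquots, especially as lactose-containing spreads are among those that drift more.

That process needs dispersed fat, however, and your solutions contain only dissolved sugar. There is no emulsion to break and no fat to deposit.

Take your first option. Treat the opening sweep as running-in, average the remaining three within each loading, and report the mean and standard deviation across the three loadings.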